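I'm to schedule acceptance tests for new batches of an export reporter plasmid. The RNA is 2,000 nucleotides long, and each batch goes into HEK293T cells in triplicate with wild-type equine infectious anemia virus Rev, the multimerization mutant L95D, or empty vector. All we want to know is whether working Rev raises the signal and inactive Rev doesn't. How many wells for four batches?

A mutant named for one defect makes me pause, since an alteration often breaks several things and the named one takes the blame. In the scaffold protein TKS5, a standard lipid-binding mutant also loses a protein partner, exaggerating the need for lipid. L95D likewise localizes poorly to the nucleus. To ask whether this transcript needs multimerization, I'd want E109K, or L95D with a nuclear localization signal added.

But I'm not attributing the failure to anything. I need an inactive Rev, and one that fails for two reasons qualifies. L95D stays as it is. Four batches, three conditions and three replicates make 36 wells, so I'll book one 48-well plate.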